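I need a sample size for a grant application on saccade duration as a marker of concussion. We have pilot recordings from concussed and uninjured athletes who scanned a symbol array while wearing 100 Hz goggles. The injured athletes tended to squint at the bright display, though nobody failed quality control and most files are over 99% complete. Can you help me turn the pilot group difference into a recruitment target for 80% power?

First establish which difference is worth powering for. Squinting can hide the pupil, and tiny gaps can shorten recorded saccades. Even if concussion causes the squinting, that shortening is a goggle error, and using the raw difference could leave you underpowered for the real effect.

1. Find each athlete's percentage of invalid samples during scanning. Compare groups by rank-sum test and plot duration against it.
2. Fit `duration ~ group + age + sex` to the athlete means, then add continuous `percent_invalid`.
3. Put both group estimates and the loss slope, with confidence intervals, in the application. Note whether adjustment shrinks the effect or merely blurs it.
4. If a few files dominate, try `log(1 + percent_invalid)`. If the groups' losses do not overlap, collect better pilot recordings.
5. Calculate approximately `n = 16 × s² / (d² × (1 − R²))` per group for two-sided 5% significance. Here d is the adjusted difference, s is the residual standard deviation, and R² comes from regressing group on the covariates.

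Try several plausible values of d, since pilots are imprecise and adjustment can remove real effects tied to severity. If the difference does not survive, tell reviewers that the pilot cannot separate it from tracking quality.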